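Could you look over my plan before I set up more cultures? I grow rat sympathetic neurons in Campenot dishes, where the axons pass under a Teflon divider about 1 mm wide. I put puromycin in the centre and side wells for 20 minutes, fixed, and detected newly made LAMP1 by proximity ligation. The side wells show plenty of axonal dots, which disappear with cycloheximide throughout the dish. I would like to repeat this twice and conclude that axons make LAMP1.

Change where the puromycin goes first. Crossing your divider in 20 minutes takes under 1 µm/s, which fast transport can manage, and dish-wide cycloheximide silences both possible sources.

Label only the side wells, keeping their fluid level lower, fix immediately, and confirm that cell bodies stay blank. In sister dishes, give the same pulse only to the centre, now kept lower, and count axonal dots to measure crossover, whose size for LAMP1 cannot be assumed. Claim local synthesis if side-only labelling exceeds an axonal cycloheximide control with cell bodies unlabelled, ideally exceeding crossover too.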